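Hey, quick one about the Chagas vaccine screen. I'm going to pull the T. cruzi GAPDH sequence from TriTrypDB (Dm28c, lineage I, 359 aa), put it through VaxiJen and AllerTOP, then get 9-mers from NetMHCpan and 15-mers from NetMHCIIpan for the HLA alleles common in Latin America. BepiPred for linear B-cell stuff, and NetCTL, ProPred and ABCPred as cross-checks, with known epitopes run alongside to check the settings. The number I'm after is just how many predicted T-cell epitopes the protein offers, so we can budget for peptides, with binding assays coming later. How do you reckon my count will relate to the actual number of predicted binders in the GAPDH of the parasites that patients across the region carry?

What I'd wonder first is whether Dm28c can stand in for the region's parasites, since patients also carry TcII, TcV, TcVI and other lineages. That would be a serious problem for a variable surface family such as the trans-sialidases or mucins. GAPDH, though, is a conserved housekeeping enzyme, and I'd expect only a handful of amino acid differences between lineages, roughly 1–2% or less.

A 359-residue protein gives 351 overlapping 9-mers and 345 overlapping 15-mers, and each substitution touches at most nine and fifteen of those respectively. Five scattered substitutions would therefore alter at most about 13% of the 9-mers and 22% of the 15-mers. Most altered peptides would keep their binding classification, and the rest would include both gains and losses. To shift the total enough to upset a budget, I'd need far more divergence than is plausible for this enzyme.

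I'd also be careful about what gets counted. One class II binding core turns up in several neighbouring 15-mers, and one peptide can bind several HLA alleles, so adding up output rows would inflate the order. That is easily handled by counting unique peptides and merging shared cores. Whether they are actually processed and recognised is a later question, and doesn't affect a count of predicted binders.

So I reckon your count will closely match the number for this GAPDH in patients' parasites, probably within several per cent using the same alleles and thresholds. Those settings will move it much more than lineage will. I'd budget from the deduplicated Dm28c list, then align the corresponding 359-residue glycosomal sequences from a few other lineages before ordering, allowing a few extra peptides for any variants that fall within your chosen epitopes.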